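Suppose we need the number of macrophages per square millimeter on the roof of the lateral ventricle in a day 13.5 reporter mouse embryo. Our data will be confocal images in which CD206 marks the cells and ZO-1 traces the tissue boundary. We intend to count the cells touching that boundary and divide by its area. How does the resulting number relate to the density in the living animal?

Let the living density be D and the sampled area be A. If a fraction r of cells remains attached through processing, we count N = r × D × A. Thus N/A equals D only when r is near one.

For cells buried in tissue, their surroundings ensure retention. Surface cells have only adhesion. In slide-mounted cryosections they detach onto the glass, reducing r and mimicking free luminal cells. In uncovered floating slices, r ranges from nearly one to nearly zero between patches, so dividing by a constant cannot recover D.

We must therefore raise r physically. Keeping the ventricles closed during agarose embedding shelters the cells initially. Cutting 500 µm vibratome slices leaves an interior far from the blade. But cutting opens the lumen, which dictates the essential step: promptly drop agarose onto each slice and let it set under a temporary coverslip. Only then immunostain, and measure N/A in the evenly labeled interior.

Evidence that r then approaches one is still slight. Check the staining stage by following reporter cells from beforehand to afterward.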